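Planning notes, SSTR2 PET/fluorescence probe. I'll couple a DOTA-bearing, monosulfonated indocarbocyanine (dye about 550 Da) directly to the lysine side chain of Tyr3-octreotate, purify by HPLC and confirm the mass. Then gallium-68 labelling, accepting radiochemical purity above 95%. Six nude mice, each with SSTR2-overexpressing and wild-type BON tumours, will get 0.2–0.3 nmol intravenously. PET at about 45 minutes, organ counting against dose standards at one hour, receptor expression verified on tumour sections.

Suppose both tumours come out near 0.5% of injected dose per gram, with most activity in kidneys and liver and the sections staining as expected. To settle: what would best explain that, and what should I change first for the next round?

Equal, low uptake in the two tumours means that there is essentially no receptor-mediated accumulation. The sections show that the target is present, and the mass and radiochemical purity argue against a wrong product or failed labelling. A dose of 0.2–0.3 nmol is unlikely to saturate the receptors enough to erase the difference. Kidney and liver activity fits clearance of an untargeted dye-peptide conjugate, and rapid clearance alone should still leave some preference for the overexpressing tumour.

Could the dye be obstructing binding? A label of this size is often tolerated on octreotate, but the position matters. The only lysine is Lys5, within the Tyr-D-Trp-Lys-Thr turn that enters the receptor. Its protonated amine pairs with a conserved aspartate deep in the binding pocket. Acylating that amine removes the charge and attaches a dye and chelator together about as large as the peptide itself, exactly where there is no room. I would expect affinity to collapse, and none of my chemical quality checks would detect that. A longer spacer on the same lysine would not restore the amine.

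The best explanation is therefore that conjugation at Lys5 has destroyed SSTR2 binding, and the first change is the attachment site. I'll couple the dye-DOTA unit to the N-terminal D-Phe, keeping Lys5 protected during coupling and freeing it afterwards. Before using more mice, I'll compare both conjugates with DOTATATE in a competition binding assay.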